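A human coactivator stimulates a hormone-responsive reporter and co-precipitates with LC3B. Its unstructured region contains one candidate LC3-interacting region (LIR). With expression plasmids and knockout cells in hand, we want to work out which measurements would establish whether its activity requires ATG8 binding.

The usual test, mutating two core residues to alanine and checking LC3B, measures only one term of a sum. Below saturation, bound/free coactivator ≈ Σ([ATG8ᵢ]/Kdᵢ) across six paralogs. Eliminating the LC3B term can leave most of the sum, and hence activity, intact. Every term must therefore become small. Flanking contacts might preserve some terms, although this is unproven, so build a deletion spanning roughly −1 to +8 (aromatic residue = 0) alongside the substitution. Measure both against all six paralogs, and call either binding-deficient only when every wild-type interaction falls sharply.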